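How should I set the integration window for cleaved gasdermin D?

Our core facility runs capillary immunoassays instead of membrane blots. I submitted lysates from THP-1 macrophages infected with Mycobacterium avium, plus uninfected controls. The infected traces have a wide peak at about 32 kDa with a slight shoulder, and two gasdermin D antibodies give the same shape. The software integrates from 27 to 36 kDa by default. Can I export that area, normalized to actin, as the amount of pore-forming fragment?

The shoulder is what catches my eye, because it could be a second fragment. On conventional blots, mycobacteria-infected THP-1 cells can yield two gasdermin D species just 1–2 kDa apart, and only the larger matches the pore-forming one. Different antibodies can detect both. The evidence is limited, and apparent sizes shift in capillaries, so establish the position on your instrument.

Treat differentiated THP-1 cells with LPS at 100 ng/mL for four hours, followed by nigericin at 20 µM for 30 minutes. Include that lysate in the same run as your samples. If the match is unclear, spike some into an infected sample and see which component grows.

Fit the components separately and export only the area that co-migrates with the reference. Normalize to actin, then to time-matched uninfected cells if their signal exceeds background. List the other component as unassigned. If the two areas are equal, your default window doubles the answer.

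If the capillary cannot separate them, move to a long run on a 12% Bis-Tris gel with the same reference.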